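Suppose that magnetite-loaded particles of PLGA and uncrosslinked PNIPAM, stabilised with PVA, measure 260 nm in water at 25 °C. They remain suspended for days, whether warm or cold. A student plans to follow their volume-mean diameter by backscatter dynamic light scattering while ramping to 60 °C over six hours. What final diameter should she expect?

Dense magnetite suggests sedimentation, but this suspension outlasts the run.

More important is that the particles are built from separate chains, free to regroup. The product of such regrouping can depend on the pace of the change, so a final temperature alone may not predict a size.

These blends appear to break into smaller particles near 32–35 °C, and quicker heating gives smaller ones, possibly by nucleating more globules. Her ramp covers 35 degrees in 360 minutes, or about 0.1 °C/min. She should expect only a slight fall, perhaps to 240 nm, although formulations differ. She might call the sample nearly inert when rapid heating could halve its diameter. A longer wait in water is unlikely to close that gap.

Because hot size depends on heating rate, she should measure the reduction with a direct jump from 25 to 60 °C at 10 °C/min or faster. She should take five readings at each end, allowing about 30 seconds to equilibrate when hot, and quote the achieved rate. The transition temperature comes from a separate, stepped run.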